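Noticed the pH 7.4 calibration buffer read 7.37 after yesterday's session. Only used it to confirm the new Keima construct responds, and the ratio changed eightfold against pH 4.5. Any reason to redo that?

No, there's no reason to redo it. A difference of 0.03 pH units is within ordinary meter and temperature variation, and with Keima's pKa around 6.5, it would shift the ratio only slightly compared with your eightfold change. The construct clearly responds.

Note the measured 7.37 in your records and carry on. If you later want absolute pH values, run a full calibration curve with the buffers checked that day at imaging temperature.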